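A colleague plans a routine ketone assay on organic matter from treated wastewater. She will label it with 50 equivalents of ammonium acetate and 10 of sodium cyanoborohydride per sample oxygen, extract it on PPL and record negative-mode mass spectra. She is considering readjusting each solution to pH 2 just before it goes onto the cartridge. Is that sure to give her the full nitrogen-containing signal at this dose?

No. Without adjustment, her dose can roughly halve the signal in river reference material relative to 10/2 equivalents, and that is a risk for wastewater. Raised extraction pH is only a possible cause. Less amine may form instead. She should run duplicates at 0/0, 2/0.4, 10/2 and 50/10, plus 10/2 topped up to 50/10 just before workup, acidifying in a hood because of hydrogen cyanide. If both high-reagent pairs drop, she should try her adjustment and retest. If only 50/10 drops, she should stay near 10/2. Otherwise, she should use the lowest dose giving the maximum.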